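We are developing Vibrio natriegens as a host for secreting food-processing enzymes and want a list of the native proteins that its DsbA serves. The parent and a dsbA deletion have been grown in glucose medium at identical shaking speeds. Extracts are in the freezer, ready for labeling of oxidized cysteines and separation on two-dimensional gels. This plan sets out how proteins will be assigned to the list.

Assignment will require new cultures of both strains, inoculated thinly into screw-cap tubes filled to the brim and sealed, with a shaken pair grown in parallel. Ample oxygen can let substrates form disulfides without DsbA, so equally aerated cultures may hide their dependence. We will quench with TCA immediately on opening, then divide the parent's label-to-protein ratio by the mutant's separately for each condition. Because this effect is extrapolated from limited E. coli evidence, we will check whether sealing widens the differences. Each assignment will state the oxygen condition that supports it.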